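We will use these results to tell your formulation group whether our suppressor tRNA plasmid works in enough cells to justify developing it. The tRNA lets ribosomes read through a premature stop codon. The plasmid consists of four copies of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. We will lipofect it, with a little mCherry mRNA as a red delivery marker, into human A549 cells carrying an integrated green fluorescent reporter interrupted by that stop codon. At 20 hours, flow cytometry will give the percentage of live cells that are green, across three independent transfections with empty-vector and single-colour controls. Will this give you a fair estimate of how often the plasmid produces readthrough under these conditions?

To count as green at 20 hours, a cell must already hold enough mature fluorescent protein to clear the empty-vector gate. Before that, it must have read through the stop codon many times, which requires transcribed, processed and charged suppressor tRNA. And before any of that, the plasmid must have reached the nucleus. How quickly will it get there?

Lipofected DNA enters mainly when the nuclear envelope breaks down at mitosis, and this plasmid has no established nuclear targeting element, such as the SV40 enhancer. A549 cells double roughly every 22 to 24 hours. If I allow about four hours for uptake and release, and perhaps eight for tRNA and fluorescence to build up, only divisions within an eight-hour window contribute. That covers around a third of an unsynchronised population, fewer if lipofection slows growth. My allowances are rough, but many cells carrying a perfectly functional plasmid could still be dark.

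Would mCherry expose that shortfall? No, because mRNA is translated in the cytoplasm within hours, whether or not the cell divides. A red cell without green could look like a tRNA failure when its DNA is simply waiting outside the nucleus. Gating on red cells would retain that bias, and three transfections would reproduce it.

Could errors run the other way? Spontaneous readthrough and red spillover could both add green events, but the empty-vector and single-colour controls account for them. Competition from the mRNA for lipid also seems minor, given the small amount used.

But is slow nuclear entry really an error in the quantity requested? The question is how often this plasmid produces readthrough after lipofection, at 20 hours. A cell whose DNA is still in the cytoplasm has produced none, so counting it as dark is correct. The delay would mislead me only if I read the percentage as a ceiling, or took every red cell to contain nuclear plasmid. Counting green cells among all live cells requires neither assumption.

Does the measurement alter the product being judged? A marker gene built into the plasmid would put another transcription unit beside the tRNA genes, and I would have to ask whether it affected them. Here the marker arrives as finished mRNA and needs no transcription. The plasmid holds only tRNA genes and bacterial elements, so the construct tested is the one proposed for development.

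Yes, I am fairly confident that this gives a fair estimate, and I would run the three transfections as planned. Report the figure as detectable readthrough at 20 hours, with delivery included.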